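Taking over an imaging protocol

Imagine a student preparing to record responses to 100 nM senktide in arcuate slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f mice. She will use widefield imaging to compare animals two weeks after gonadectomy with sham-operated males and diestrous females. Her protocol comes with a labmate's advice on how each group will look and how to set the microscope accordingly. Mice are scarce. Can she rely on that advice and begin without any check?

The advice for this preparation is that gonadectomized tissue is much brighter and may need less light. She can rely on the brightness difference, because her cross, controls, interval and imaging method all fall within the conditions where it holds. In both sexes, resting fluorescence rises severalfold, although baseline events become no more frequent and bulk indicator protein appears similar. About a third of the illumination setting, sometimes far less, gives a comparable baseline.

She cannot skip the pilot, however. Gonadectomized slices also respond more vigorously to senktide, but whether they saturate at settings chosen for intact tissue is less certain and depends on her rig. The procedure has four steps.

1. Image slices from two or three mice per group with identical illumination, exposure and gain, avoiding saturation at rest. Compare background-subtracted intensity between events, add senktide, and search for pixels at the camera's ceiling.
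2. Retain a common setting if it captures the gonadectomized peaks and leaves intact signals well above noise. Failing that, lock exposure and gain and alter illumination slice by slice until the resting histograms agree, with their 90th percentile below 20,000 of 65,535.
3. Write down the power delivered and compare bleaching, as the groups will receive different amounts of light. To measure resting brightness itself, also photograph each slice at one shared, unsaturated setting.
4. Convert traces to ΔF/F0 = (F − F0)/F0, with F0 the resting fluorescence. This cannot restore a clipped peak, and it remains sensitive to differences in resting calcium.

Higher calcium between events might explain the brightness, but showing that would take calibrated ratiometric or lifetime measurements. Her setup does not depend on the answer. She should plan for brighter gonadectomized slices and use her first few animals to choose the illumination.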